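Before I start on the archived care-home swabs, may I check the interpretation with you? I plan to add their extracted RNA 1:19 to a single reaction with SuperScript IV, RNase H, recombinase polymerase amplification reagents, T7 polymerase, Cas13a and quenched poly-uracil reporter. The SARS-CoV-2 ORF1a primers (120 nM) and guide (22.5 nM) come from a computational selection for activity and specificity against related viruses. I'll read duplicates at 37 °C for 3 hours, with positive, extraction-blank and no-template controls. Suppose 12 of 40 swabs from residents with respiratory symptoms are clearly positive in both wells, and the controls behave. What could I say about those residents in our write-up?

Your swabs contain things the blanks lack, notably other respiratory viruses, so clean controls cannot by themselves exclude cross-reaction. However, a seasonal coronavirus would need to be amplified by both primers and then recognised by the guide. Those viruses differ substantially from SARS-CoV-2, and your sequences were selected to discriminate against relatives, so this is unlikely to explain even a few clear positives. Swabs also contain RNases that could cut the reporter, but extraction should remove them well enough to make strong false signals unlikely.

The archived RNA may also be more degraded or dilute than your positive control. That difference won't cancel, but it would cost you weak positives without creating false ones.

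You can write that SARS-CoV-2 RNA was detected in 12 of 40 swabs from symptomatic residents (30%; 95% confidence interval roughly 18–45%). Assuming one swab each, those 12 had evidence of current or recent infection when sampled. Describe the other 28 as “not detected”, since storage and swab timing can hide infection. The result doesn't establish infectiousness or that the virus was the sole cause of symptoms, and the percentage applies to the symptomatic residents tested.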